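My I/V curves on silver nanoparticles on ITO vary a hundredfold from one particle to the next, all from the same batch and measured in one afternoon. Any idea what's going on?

My best bet is variation in the contacts. Silver itself has negligible resistance here, so you are mostly measuring the ligand or tarnish layers on either side of the particle. Around half a nanometre of extra organic barrier can change tunnelling current a hundredfold. Assuming this is conductive AFM, hold the force constant, around 5–10 nN, and use freshly deposited, well-rinsed particles.

Next comes the ITO, whose surface conductivity is patchy at the nanoscale. Sonicate it in solvent and treat it with UV ozone before deposition, never afterwards, since that oxidises silver. The third candidate is a tip that is wearing or collecting debris, for which conductive diamond is more durable than a metal coating.

To separate these, first plot resistance against measurement order, where a trend or sudden step implicates the tip. Then land five times on one particle and on the ITO beside it, checking the tip on clean gold between particles. Changing gold readings mean tip trouble, while widely scattered ITO readings implicate the substrate. Scatter on a single particle suggests unstable contact or drift, and repeatable differences between particles point to their coatings or the contact underneath.

Stay within about ±0.2 V, because silver can migrate and form filaments at higher bias, especially in humid air. If the spread persists, move to template-stripped gold and report the median and spread of log resistance for 30 or more particles. If the high currents come mainly from contacts less than about 20 nm above the substrate, some could be tip-to-substrate leakage. Its reach varies between labs and can be far shorter, so check with silica particles of matching height.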